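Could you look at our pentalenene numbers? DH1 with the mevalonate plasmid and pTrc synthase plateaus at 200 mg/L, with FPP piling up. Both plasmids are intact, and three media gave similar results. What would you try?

The FPP buildup points to the synthase as your bottleneck. Even with codon optimisation and a strong ribosome binding site, pTrc can make too little, and unused FPP inhibits mevalonate kinase. I'd move the synthase to T7 on a compatible ColE1-type plasmid, which may roughly triple your titre. Use DH1(DE3), since plain DH1 lacks T7 polymerase, and keep the mevalonate pathway moderately expressed.

Compare T7 and trc in that host at 30°C with 0.025, 0.1 and 0.5 mM IPTG, looking for more product and less FPP. Include a 10% dodecane overlay if you don't already, since evaporation can also create a plateau.

Run soluble and insoluble fractions on a gel, sampling before and during the plateau. If the synthase is mostly insoluble, induce at 20 to 25°C with 0.1 mM IPTG, then try an MBP fusion. If it stays faint, strengthen the ribosome binding site and codon-optimise. If it's plentiful and soluble, excess prenyl diphosphates may be stalling the cells, especially if growth stops early, so turn down the mevalonate pathway.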